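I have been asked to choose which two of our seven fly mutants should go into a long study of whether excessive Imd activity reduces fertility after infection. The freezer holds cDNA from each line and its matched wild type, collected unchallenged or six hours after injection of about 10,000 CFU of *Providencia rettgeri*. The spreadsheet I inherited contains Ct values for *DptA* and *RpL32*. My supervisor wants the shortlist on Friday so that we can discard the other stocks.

A transcript can reveal excess signaling only if it can still rise above the infected wild-type level. At this dose and time, Diptericins can look entirely normal despite loss of a negative regulator. A ceiling is the suspected, unproven reason. If I choose from this spreadsheet, I could throw away the very lines we need.

First, I will run *Attacin D* (*AttD*) on the stored cDNA and base the shortlist on it. In this infection it depends on Imd alone and has room to increase. *DptA* will just confirm induction, and it need not agree.

Second, I will calculate ΔCt as target Ct minus *RpL32* Ct, subtract the mean infected wild-type ΔCt to get ΔΔCt, and report 2^(−ΔΔCt). The unchallenged samples go on the same scale so that I can spot lines that are active without infection.

Third, I will add *Defensin* for a hint about mechanism. Its inputs change with the stimulus: it relies on Imd alone with *Listeria*, but on Imd and Toll with our bacterium. That shared input can hide a regulator like Pickle, which represses Relish-only transcription. A rise in *AttD* alone would suggest such selectivity, whereas a rise in both would fit a general restraint like Pirk. Either pattern keeps a line in contention.

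Fourth, I need to test the assay here, because the evidence covers few regulators and other labs' results are mixed. I will infect a *pirk* mutant alongside wild type. If its *AttD* is no higher, my negatives mean little, and I will try another transcript or a weaker challenge.

Finally, I will confirm the leading candidates over a deficiency or by rescue, since a background mutation can alter one antimicrobial peptide gene. Friday's shortlist will be provisional, and all seven stocks stay until these checks are done.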